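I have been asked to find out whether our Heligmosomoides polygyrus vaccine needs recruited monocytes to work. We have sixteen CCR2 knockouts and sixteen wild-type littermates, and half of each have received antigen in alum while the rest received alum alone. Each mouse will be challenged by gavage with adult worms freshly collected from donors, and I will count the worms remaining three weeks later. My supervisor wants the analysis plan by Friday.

Can I expect all four groups to reach the count? With this genotype and parasite, I have to ask. After a larval challenge, the worms develop inside the gut wall and break out around days 7–9, when unvaccinated CCR2 knockouts can die with intestinal bleeding. That would call for a survival pilot, early samples if the pilot showed deaths, and a main comparison between the two vaccinated groups.

Our mice are getting adults, though. Transferred adults settle in the lumen among the villi, so no larvae will grow in the wall or tear their way out. The injury behind my concern does not occur here, and I have no reason to spend extra mice on it.

I will keep the ordinary four-group design with routine welfare checks. I will model the counts on genotype, vaccination and their interaction, and report the interaction with its confidence interval. Protection within each genotype will be 1 − (vaccinated mean / alum-only mean), and the alum-only groups will also show whether the transfer took.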